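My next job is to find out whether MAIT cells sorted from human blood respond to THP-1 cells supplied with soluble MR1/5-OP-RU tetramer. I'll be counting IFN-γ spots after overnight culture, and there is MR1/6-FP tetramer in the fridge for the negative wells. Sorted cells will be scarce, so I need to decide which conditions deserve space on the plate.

A tetramer that is negative when plate-bound isn't necessarily negative with presenting cells: concentrated MR1/6-FP can elicit IFN-γ with dendritic cells. That knowledge is qualitative and comes from one clone, so it may not carry over to primary MAIT cells or THP-1. I'll check mine together. THP-1 needs roughly 200 pM agonist for a half-maximal response, so I'll run matched dilutions of both tetramers from my top dose down past that, plus reagent-free wells. I'll proceed only at a dose where 5-OP-RU stimulates and 6-FP adds nothing to background.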